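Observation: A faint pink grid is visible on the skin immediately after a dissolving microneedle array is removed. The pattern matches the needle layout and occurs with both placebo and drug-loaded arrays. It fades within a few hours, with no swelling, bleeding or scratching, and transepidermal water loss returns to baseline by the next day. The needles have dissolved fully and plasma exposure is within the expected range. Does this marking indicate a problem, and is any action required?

No, this is the expected response to microneedle insertion, and no corrective action is required. Each needle causes a tiny area of local vasodilation, which produces the grid. Its appearance with placebo points to a mechanical effect rather than a reaction to the drug, while the rapid fading and recovery of water loss show that the skin settles and reseals normally. Full dissolution and the expected plasma exposure confirm delivery.

Continue as planned, recording it as mild, transient erythema in the routine site observations. A photograph at removal is useful for the report. It would only need another look if redness began to persist beyond a day or two, spread, worsened with repeat applications or came with swelling.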